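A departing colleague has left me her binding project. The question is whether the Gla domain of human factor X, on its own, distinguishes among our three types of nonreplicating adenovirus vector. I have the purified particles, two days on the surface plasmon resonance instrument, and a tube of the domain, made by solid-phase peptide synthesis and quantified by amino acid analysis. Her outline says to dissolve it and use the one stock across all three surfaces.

Is one stock enough to make this fair? It might not be with whole factor X from plasma, where stray factor Xa can skew results for particular adenovirus types. That is when a half hour on ice with 125 µM GGACK, followed by dialysis, is worthwhile. My material came off a synthesizer, though. It has no protease domain and no plasma source from which Xa could carry over. Her outline stands, and I will add no inhibitor.

1. I will dialyze the particles at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, and make up the peptide in matching buffer, checking that it stays soluble.
2. I will base concentrations on the amino acid analysis, since the absorbance factor for full-length protein does not apply to a fragment.
3. My running buffer will be a fresh batch of the same solution plus 0.1% albumin and 0.05% polysorbate 20.
4. A small analyte gives little signal, so I may need the upper part of the usual 300–5,000 response units of particles. I will load no more than necessary.
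5. I will scout the affinities first, because the isolated domain may bind differently from the intact protein. Each vector then gets at least four concentrations spanning its KD, one of them twice, at 50 µL/min. Any tight binder gets one extended dissociation.
6. I will strip bound peptide for two minutes using running buffer with its calcium and magnesium exchanged for 3 mM EDTA, then allow one minute back in normal buffer.
7. Once reference and blank traces are subtracted, a global 1:1 fit will give KD as koff/kon. I won't quote constants for curves that it fails to describe.

Should the traces look odd, I will check for peptide aggregation and transport limitation. I can start the dialysis tonight.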